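Genetic drivers are meant to activate chosen neurons, for example to find the brain cells that make flies sleep. A "brain" driver can also label the nerve cord, however, and a later loss of sleep that resembles rebound probably originates there.

A mouse driver intended for brown fat also acts in a few cells of the brain's choroid plexus, a structure that ordinary organ panels omit. Each tool seems exclusive until someone surveys everything it marks.

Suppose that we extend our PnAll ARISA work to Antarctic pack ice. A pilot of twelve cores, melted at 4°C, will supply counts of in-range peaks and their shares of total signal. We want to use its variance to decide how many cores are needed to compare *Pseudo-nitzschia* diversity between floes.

This also carries a selective tool into unsurveyed territory, where other populations may contribute to the measurement. With primers for drivers, other diatoms are the overlooked cells. In the Arctic, PnAll amplifies *Fragilariopsis oceanica* at 190 bp, inflating richness and diluting true shares. Antarctic ice is rich in related diatoms, so suspect the same, though only sequencing can settle it. Their patchiness could distort the variance, and hence the core number, in either direction.

Classify the pilot's peaks first.

1. Sequence common products and build a local size list at 1 bp resolution. Do not borrow the Arctic list.
2. Label peaks as confirmed target, non-target or unassigned.
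3. Use confirmed targets alone for richness and the denominator, and calculate replication from those values.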